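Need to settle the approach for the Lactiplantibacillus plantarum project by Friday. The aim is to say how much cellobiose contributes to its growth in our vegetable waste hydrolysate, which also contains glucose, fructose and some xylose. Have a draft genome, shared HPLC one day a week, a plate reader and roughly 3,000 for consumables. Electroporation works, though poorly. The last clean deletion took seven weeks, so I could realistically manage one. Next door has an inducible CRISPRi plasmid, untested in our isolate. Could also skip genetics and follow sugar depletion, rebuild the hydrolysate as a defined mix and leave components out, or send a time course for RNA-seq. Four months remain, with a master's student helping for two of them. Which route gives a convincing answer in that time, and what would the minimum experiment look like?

I'd skip genetics and combine sugar depletion in the real hydrolysate with a defined mix that you can leave cellobiose out of. Depletion shows whether and when it is used, and omission shows how much growth it supports.

First, run three independent hydrolysate cultures and an uninoculated control at your process temperature, sampling about eight times over 48 hours. Measure OD and pH, and freeze filtered supernatants for batched HPLC of sugars, lactate and acetate. Check that cellobiose separates from sucrose and maltose, which can coelute.

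Next, match the measured sugars in a defined medium or sugar-free MRS. Compare the full mix, the mix without cellobiose, cellobiose alone and no sugar, in three independent runs. Buffer well, because acid can stop growth before cellobiose is touched. Report the biomass lost on omission as a fraction of the full mix, calibrating OD against dry weight. Also spike cellobiose into real hydrolysate to see whether the yield per gram agrees.

Allow eight weeks, with the student running the omission series. Attempt the deletion only if the mix fails to mimic the hydrolysate, since redundant transporters and glucosidases could leave a single knockout with no phenotype. CRISPRi shares that risk, and RNA-seq cannot quantify a contribution to growth.

If you do need the deletion, favour the phospho-beta-glucosidase over a transporter, provided your genome shows no likely substitute. Confirm that the mutant fails on cellobiose, then grow it in the mix with and without that sugar, since trapped sugar phosphate might inhibit it and exaggerate cellobiose's contribution.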